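When a reading responds to something besides its target, samples that differ in that something seem to differ in the target. I have just met this in fluorescence anisotropy, which detects protein by the slower tumbling of a labelled probe once bound. DNA and RNA left in cell extracts raise the reading too, probably by thickening the liquid, so an extract without target can mimic binding. Digesting them lowers the background.

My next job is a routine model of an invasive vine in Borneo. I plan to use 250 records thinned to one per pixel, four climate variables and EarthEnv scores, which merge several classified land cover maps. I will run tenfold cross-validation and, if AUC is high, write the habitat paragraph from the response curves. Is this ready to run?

I too am reading one quantity from a signal fed by two, and the unwanted one could write my conclusion. Actual cover is my protein, and disagreement among maps is my nucleic acid. Here the interference pulls the leading class down and scatters its score among others. A vine recorded in badly mapped places could appear to shun forest, crops and grassland alike, even with excellent AUC.

I have no enzyme to remove the disagreement, so I must locate it. Because consensus scores blend cover with agreement, the plan needs another stage. I will map the maximum class value per pixel, with open water excluded, next to suitability, and compare its distribution at presences and background points. If the best sites have low values, I will claim neither avoidance nor edge habitat, and write only that suitability is highest where land cover is uncertain.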